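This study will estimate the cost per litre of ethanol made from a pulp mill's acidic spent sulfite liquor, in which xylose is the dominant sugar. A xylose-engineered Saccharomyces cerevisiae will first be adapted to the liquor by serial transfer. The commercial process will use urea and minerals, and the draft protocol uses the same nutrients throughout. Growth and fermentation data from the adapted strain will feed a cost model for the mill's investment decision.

**Strain supplying the data.** The estimate depends heavily on how the yeast is adapted. Passage on urea and minerals gives tolerant, low-density lines that can leave almost the entire xylose fraction, even if given yeast extract later. Costing such a strain could make a workable process look uneconomic. We will therefore evolve six lines with 10 g/L yeast extract, allowing every passage to reach an OD600 of at least about 20. Liquor strength will rise from 20% toward 90% as lag and yield plateau.

**Selection.** Some lines evolved this way consume xylose without the extract, while others grow poorly. Isolates from all six will be ranked by final density and lag in 80% liquor with urea and minerals.

**Model inputs.** Xylose consumption, ethanol yield and batch time will be measured in liquor with commercial nutrients at operating pH. Batch time will include the longer lag expected without extract. Clean-medium results will be excluded, because isolates that fail in liquor still grow on pure xylose.

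We will book yeast extract as a development expense and model the plant on the best confirmed xylose consumer.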